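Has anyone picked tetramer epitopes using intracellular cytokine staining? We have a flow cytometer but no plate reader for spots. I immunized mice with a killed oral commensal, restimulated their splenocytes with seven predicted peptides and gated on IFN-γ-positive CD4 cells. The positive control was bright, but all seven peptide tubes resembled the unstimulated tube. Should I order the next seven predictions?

Keep your current seven for now. A cytometer counts individual responders, just as ELISpot does. Immunizing with an entire bacterium probably scatters the response across many targets, so even a worthwhile epitope may contribute only a handful of events among your background.

Swap the antigens around. Immunize one group per peptide, subcutaneously, with 100 µg peptide and 25 µg LPS in incomplete Freund's adjuvant, and include mice given only adjuvant. Collect draining nodes and spleen on day 12. With presenting cells in every tube, stimulate separately with whole killed bacteria, the immunizing peptide, an irrelevant peptide, medium and your positive control. Allow time for bacterial uptake and processing before adding brefeldin A, which can impair presentation.

Subtract the medium frequency from each result. Keep candidates for which both the bacterial and peptide tubes exceed their counterparts from adjuvant-only animals. A peptide-only signal gives no evidence of natural presentation.

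This approach rests on limited ELISpot experience, so pilot the bacterial dose and timing for flow. Finally, check that the tetramer detects cells after oral colonization.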